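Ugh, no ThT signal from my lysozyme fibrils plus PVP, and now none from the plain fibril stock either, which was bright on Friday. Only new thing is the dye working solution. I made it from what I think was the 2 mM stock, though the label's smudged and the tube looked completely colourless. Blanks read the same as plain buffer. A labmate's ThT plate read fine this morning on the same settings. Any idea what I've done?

Your working solution probably contains little or no ThT. A 2 mM stock is clearly yellow, so the colourless tube was most likely buffer, another reagent or an already diluted solution. That would explain losing the signal from both samples, and your labmate's plate largely clears the reader.

The quickest test is to add your labmate's working solution to your plain fibrils, alongside a well made with yours.

- If only theirs lights up, replace your stock. Dissolve ThT in water at about 0.64 mg/mL for a nominal 2 mM, pass it through a 0.2 µm filter and store it in foil at 4 °C. Check a 100-fold dilution at 412 nm, where 20 µM gives an absorbance of about 0.7 in a 1 cm cuvette.
- If neither lights up, the fibrils may have settled since Friday. Resuspend them thoroughly and retry, then try another batch if they stay dark.

Use about 20 µM dye in the well, with excitation near 440 nm and emission near 485 nm. Since you don't know what was in the smudged tube, set it aside and use fresh aliquots of your samples.

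The PVP result tells you nothing yet. When you repeat it, include PVP with dye alone, and PVP added to finished fibrils just before reading, to see whether the polymer itself changes the signal.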